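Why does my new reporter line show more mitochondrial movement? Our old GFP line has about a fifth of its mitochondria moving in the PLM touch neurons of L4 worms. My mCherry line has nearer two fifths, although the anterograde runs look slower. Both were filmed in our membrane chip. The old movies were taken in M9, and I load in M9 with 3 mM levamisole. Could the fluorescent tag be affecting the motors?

Best answer: Suspect the levamisole first. At that dose, expect roughly twice the moving fraction and anterograde speeds about a quarter lower, so your two changes could share one cause. Using the same chip does not prevent the doubling. The evidence is limited, so check with one reporter line: film stage-matched worms with chip alone, drug on agarose, and chip plus drug, keeping chip pressure constant. If both drugged groups show the shift, levamisole explains it. Then compare your reporters without the drug, reporting fraction and speed separately.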